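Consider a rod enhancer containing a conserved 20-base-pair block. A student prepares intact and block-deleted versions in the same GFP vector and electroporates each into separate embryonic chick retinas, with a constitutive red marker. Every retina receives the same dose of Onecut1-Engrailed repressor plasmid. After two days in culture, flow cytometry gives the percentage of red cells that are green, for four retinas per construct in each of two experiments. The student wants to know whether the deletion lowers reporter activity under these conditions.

Both groups contain the same fusion at the same dose, and only the enhancer sequence differs. A direct comparison therefore answers the question.

Extra care is needed when retinas given a repressor fusion are compared with retinas given the repressor domain alone. The fusion can raise many enhancers at once, so a claim of specific induction requires a fold change clearly larger than that of an enhancer from an unrelated cell type. Here, no comparison is made between effectors. Any general influence of the fusion is present on both sides, and an unrelated reference enhancer is unnecessary.

Proceed in the ordinary way. Gate on red cells, apply one GFP threshold to both constructs, and treat each retina as a replicate. Inspect the raw percentages for values near zero or saturation. Then fit the log percentages with construct and experiment as factors, and report the deleted-to-intact ratio with its confidence interval. An interval below 1, with both experiments agreeing in direction, shows that the deletion reduces activity in retinas expressing the fusion.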